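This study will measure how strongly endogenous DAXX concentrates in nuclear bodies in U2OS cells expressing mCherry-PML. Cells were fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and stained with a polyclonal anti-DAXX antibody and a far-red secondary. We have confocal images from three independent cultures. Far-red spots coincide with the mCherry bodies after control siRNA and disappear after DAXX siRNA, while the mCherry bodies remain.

The antibody signal in the bodies disappears on DAXX knockdown, although the bodies themselves persist. This establishes that the antibody detects DAXX inside the structures we intend to measure, under our own fixation conditions.

Detection would be in doubt if the bodies were unstained and we wished to call DAXX absent, because an antibody can work elsewhere in a cell and still miss its target in nuclear puncta. Such a claim would require trying the antibody on bodies visibly loaded with fluorescent DAXX. Our staining is positive and specific, so we will analyse the existing images without an additional construct.

1. We will outline bodies in the mCherry channel and select nearby nucleoplasm for each, excluding saturated images.
2. We will subtract background and divide the mean far-red intensity of each body by that of its nucleoplasmic region.
3. We will average these ratios by cell and then by culture, treating cultures as replicates.

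We will report the enrichment alongside the knockdown images, without inferring direct binding to PML.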